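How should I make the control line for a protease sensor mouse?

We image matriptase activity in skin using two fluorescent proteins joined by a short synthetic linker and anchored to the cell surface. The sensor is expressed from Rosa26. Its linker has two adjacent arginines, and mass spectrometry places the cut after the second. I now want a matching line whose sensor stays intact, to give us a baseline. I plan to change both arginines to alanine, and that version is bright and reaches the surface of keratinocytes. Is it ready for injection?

Best answer: Replace both arginines, as you planned. A baseline sensor should be as close to uncuttable as you can make it, and a remaining arginine could give a trypsin-like enzyme somewhere else to cut.

Double substitutions become risky when you edit an animal's own gene and the animal depends on the product. The second change may then add little resistance while leaving the mouse nearly as sick as a knockout, even though the protein is expressed and localized normally. In that setting you would change only the arginine just before the cut, preferably to glutamine, and compare the homozygotes with both substrate and protease knockouts.

Your arginines sit in a synthetic linker in an added reporter. No tissue relies on that linker or on its cleavage, and all of matriptase's natural substrates remain as they were. There is no native function for the extra substitution to destroy.

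Confirm that added protease splits the original sensor and leaves the control intact, and then inject. Image both lines with the same settings.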